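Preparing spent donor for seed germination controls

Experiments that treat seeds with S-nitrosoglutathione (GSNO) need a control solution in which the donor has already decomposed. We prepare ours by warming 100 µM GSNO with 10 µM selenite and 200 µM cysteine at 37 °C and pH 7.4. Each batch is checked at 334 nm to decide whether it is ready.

The reading falls as GSNO decomposes, typically within about five minutes, then can rise to a plateau as secondary products accumulate. Even after A500 subtraction, an exhausted batch can look half intact.

1. Scan before adding selenite and cysteine, then every 30 seconds for 30 minutes, to capture the dip.
2. With A = A334 − A500, calculate (A_start − A_min)/A_start. After a rebound, at least this fraction has decomposed.
3. Accept the batch if the 334 nm band is absent at the dip, because later absorbance cannot establish leftover donor.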